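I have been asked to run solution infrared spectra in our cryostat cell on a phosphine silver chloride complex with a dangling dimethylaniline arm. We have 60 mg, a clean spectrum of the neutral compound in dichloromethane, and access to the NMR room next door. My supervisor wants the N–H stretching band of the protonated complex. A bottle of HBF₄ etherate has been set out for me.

First I need silver to be on the molecule I measure. Triflic acid can strip it even cold, because AgCl precipitates and phosphorus takes the proton. HBF₄ is untested, but its anion offers no better protection. I will use HCl, since the extra chloride seems to retain silver as a phosphine-bound dichloroargentate.

Infrared alone would leave me unsure, so I will rehearse by NMR. After a reference run on 10 mg in CD₂Cl₂, I will add one equivalent of 4 M HCl in dioxane over dry ice and observe at −70 °C. A phosphorus hump may need −60 or −50 °C to split. I want a doublet under proton decoupling, plus an N–H cross peak in the nitrogen HSQC.

Then I will fill the prechilled cell with an identical preparation, stay at or below −50 °C, and subtract a solvent and dioxane blank. That ceiling comes from just one ligand, so I must watch for changes over time.

I will attribute the band to the probable zwitterion. This route cannot give me the simple cation.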